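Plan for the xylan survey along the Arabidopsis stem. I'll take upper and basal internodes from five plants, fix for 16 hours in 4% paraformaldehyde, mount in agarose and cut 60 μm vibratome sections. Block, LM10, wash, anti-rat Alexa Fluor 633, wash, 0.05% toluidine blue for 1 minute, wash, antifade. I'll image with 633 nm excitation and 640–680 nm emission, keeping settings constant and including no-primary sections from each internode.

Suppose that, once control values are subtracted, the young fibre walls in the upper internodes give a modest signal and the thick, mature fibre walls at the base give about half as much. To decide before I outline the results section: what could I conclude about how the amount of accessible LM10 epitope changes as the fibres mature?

Toluidine blue suppresses wall autofluorescence by binding to walls and absorbing light. Its absorption peaks near 630 nm and extends into my emission window, so it will absorb the excitation light and can quench nearby Alexa Fluor 633. Although the staining solution is dilute, the dye concentrates in walls and stays after washing. Thick, lignified basal fibres will bind it differently from young walls, and probably retain more.

The signal therefore reflects antibody binding multiplied by an unknown attenuation that varies with maturity. Subtracting no-primary values removes background but cannot restore lost signal, and constant settings do not help. Unequal quenching could plausibly produce a twofold drop, or even conceal an increase.

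I could not conclude that accessible LM10 epitope halves, or even that it falls. I'll repeat the labelling without toluidine blue, since wall autofluorescence is low at 633 nm and the no-primary sections can account for it. Adjacent sections can be stained for anatomy. Only a decrease that persists without the dye would support reduced epitope accessibility in mature fibres.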